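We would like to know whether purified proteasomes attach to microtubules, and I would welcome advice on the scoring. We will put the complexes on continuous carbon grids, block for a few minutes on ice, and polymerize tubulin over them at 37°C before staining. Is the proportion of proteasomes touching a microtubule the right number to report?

Blocking once and counting every touch assumes that the support holds no microtubules itself. That assumption fails on hydrophilized Formvar, so check your carbon using blocked grids without proteasomes. You can try adding a second block of 10% goat serum with protease inhibitors for 15 minutes at 37°C, which helps partly on Formvar but may not transfer to carbon. Above all, carry latex beads of about proteasome size through identical blocking and incubation. Report both proportions, and conclude attachment only if the proteasome value stands well above the bead value.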